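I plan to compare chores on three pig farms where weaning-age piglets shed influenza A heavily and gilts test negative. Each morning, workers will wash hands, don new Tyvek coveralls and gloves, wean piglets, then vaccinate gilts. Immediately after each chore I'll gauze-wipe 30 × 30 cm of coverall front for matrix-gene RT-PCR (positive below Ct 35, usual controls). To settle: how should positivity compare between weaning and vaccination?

Expect high positivity after both chores, with vaccination wipes perhaps somewhat weaker, even though the gilts are negative. As planned, the comparison cannot show how much contamination each chore causes.

The reason is that workers dress once each morning and always wean first. Carrying heavily shedding piglets smears nasal secretions over the coverall front, and that same fabric then goes into the gilt pens. RT-PCR detects RNA whether or not the virus remains infectious, and that RNA will easily last a morning. The first wipe removes only part of the deposit, and handling spreads more in from sleeves and gloves. Even a tenfold drop adds only about 3.3 cycles, so a patch at Ct 28 would still be clearly positive. The usual extraction and PCR controls will not reveal this, because the RNA really is on the coverall.

Have workers wash and put on new coveralls and gloves before each chore, and take a baseline wipe just after dressing. Where possible, vaccinate first, which also avoids carrying virus from the piglets to the negative gilts. Record Ct values as well as positive calls, and compare chores within worker and day on each farm.

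With those changes, weaning wipes should be frequently positive and vaccination wipes mostly negative.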